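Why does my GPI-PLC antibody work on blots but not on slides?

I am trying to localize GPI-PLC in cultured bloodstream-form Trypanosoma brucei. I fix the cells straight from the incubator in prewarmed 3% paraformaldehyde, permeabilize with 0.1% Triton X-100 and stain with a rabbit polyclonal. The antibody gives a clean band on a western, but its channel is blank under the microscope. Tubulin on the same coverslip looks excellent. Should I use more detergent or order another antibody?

Best answer: Change the fixation temperature first. Chill and wash the cells, then fix them at 0°C.

GPI-PLC can be undetectable after formaldehyde fixation at 37°C. The likely reason is that the variant surface glycoprotein (VSG) is mobile when warm and becomes cross-linked over shorter proteins, whereas cold fixation preserves gaps that antibodies can enter. More Triton is unlikely to help, because it extracts lipid and leaves cross-linked protein behind. Permeabilized tubulin stains either way, so it cannot warn you.

The cells must already be cold when the fixative arrives:

1. Cool the centrifuge to 4°C. Put 6% paraformaldehyde on ice, along with PBS at pH 7.5 containing 10 mM glucose and 40 mM sucrose. Cells deprived of glucose can shed VSG.
2. Dilute the warm culture immediately with five volumes of the ice-cold buffer.
3. Pellet at 4°C, discard the supernatant and wash once more in the cold to remove serum.
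4. Resuspend gently in ice-cold buffer, add an equal volume of cold fixative to reach 3%, and leave at 0°C for 10 minutes.
5. Wash twice, preferably cold, and settle onto poly-lysine coverslips.
6. Block for an hour in 5% BSA with 0.1 M methylamine, then stain. Room temperature is fine for this step.

Do not compromise by fixing at room temperature, since intermediate temperatures reportedly weaken the signal too.

Look for a patchy line along the flagellum, beside the attachment zone. A null mutant will tell you whether it is specific. A fluorescent fusion, which needs no antibody access, lets you check that chilling has not moved the protein.

The evidence is qualitative and the mechanism is inferred, so verify the effect with your antibody. Compare 0°C and 37°C fixation, each with and without 0.1% Triton, at identical imaging settings.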